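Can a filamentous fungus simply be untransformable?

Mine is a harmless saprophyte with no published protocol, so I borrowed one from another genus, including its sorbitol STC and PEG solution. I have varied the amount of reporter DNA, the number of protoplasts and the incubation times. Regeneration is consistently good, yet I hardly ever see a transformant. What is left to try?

Every attempt used the same sugar. That ingredient of STC and PEG can make or break transformation, and good regeneration cannot tell you whether it is suitable.

Prepare both solutions with mannitol, sorbitol or sucrose at 200 g/L, warming the nearly saturated mannitol. Test each at 20%, 40% and 60% PEG4000 in triplicate, since unsuitable PEG masks a good sugar. Fix the protoplasts, DNA and plating medium, then pick by transformant numbers. Limited evidence favours mannitol with 40% PEG in Ilyonectria, but your fungus may prefer another pairing.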